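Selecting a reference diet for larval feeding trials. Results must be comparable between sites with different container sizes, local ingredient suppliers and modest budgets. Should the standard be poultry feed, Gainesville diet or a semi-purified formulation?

Use Gainesville diet, assuming these are black soldier fly larvae. It is cheap, widely published and has a fixed recipe: 50% wheat bran, 30% alfalfa meal and 20% maize meal by weight. Poultry feed usually gives faster growth, but its formulation changes between brands and batches. It is the better choice if you want a high-growth benchmark or cannot get alfalfa, ideally as one unmedicated lot shared by everyone. Semi-purified diets are worth their cost and often poorer growth only when you need to vary individual nutrients.

Local ingredients will still differ, so agree on a grind, such as passing a 2 mm screen, and measure dry matter and crude protein for each lot. Keep a frozen sample for explaining odd results later. Mix to 70% moisture, which takes about 2 litres of water per kilogram of air-dry feed.

Container differences can matter as much as the recipe, because deep or large batches heat up and shallow ones dry out. Fix larvae per unit area and feed per larva, which also keeps depth similar. A reasonable start is five-day-old larvae at 4 per square centimetre with 0.8 g of wet diet each, giving a bed about 4 to 5 cm deep. Rear at 27 to 28 °C and 60 to 70% humidity, and record the core temperature in every container daily from setup. Some feeds heat early and others late, so a harvest reading can hide large differences. Where the curves differ, report growth as the combined effect of the feed and its heating.

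Run at least four reference replicates in every trial and harvest by one rule, such as the first 5% prepupae. Report survival, development time, larval dry weight and dry matter conversion, both as raw values and relative to that site's reference.

Before the main trials, have every site rear one centrally mixed batch alongside its local version, in both its usual containers and an identical cheap tub. That separates ingredient and container effects from those of the site and its colony. If the local versions disagree, ship dry mix from one source, and if containers matter, adopt the tub for all comparisons.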